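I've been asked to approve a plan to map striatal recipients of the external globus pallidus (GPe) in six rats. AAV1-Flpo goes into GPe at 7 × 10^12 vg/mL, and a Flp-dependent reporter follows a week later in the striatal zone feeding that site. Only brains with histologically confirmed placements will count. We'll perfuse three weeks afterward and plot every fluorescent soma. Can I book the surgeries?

Missing GPe would be the obvious fear, but the placement rule handles it. I'm more interested in the fact that the region we'll read also sends axons to the region we'll inject. Any label that can move in either direction then gives cells of ambiguous origin. AAV1 can, so our map might include neurons that merely project to GPe. Given how massive that projection is, I'm tempted to veto the plan, but counting axons doesn't measure transport, and I could be throwing out a sound experiment.

At this titer, labeling in this pathway can apparently be mostly transsynaptic. There's no known explanation, and not every lab finds it, so I want our own evidence.

The compartments offer a test, because GPe boutons are about five times denser in matrix than in striosomes, while GPe-projecting somata are equally dense in both. I'll add rats given 5% FluoroGold in GPe at least four days before perfusion. I'll also label GPe axons separately, confirming that their boutons carry VGAT rather than VGluT1 or VGluT2, since cortical and thalamic axons can favor matrix too. Using mu-opioid receptor staining and paired equal areas, I'll calculate matrix/(matrix + striosome) for each animal. I'll book the surgeries with these additions, and accept the cells as putative recipients if their fraction moves well away from FluoroGold's toward the boutons'.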